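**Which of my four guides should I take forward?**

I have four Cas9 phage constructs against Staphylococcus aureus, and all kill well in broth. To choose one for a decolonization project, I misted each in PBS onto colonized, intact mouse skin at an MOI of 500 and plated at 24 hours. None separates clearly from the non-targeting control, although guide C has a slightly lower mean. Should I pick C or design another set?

**Best answer**

Repeat the screen in hydrogel before choosing, because these counts may say little about your guides. A mist of PBS evaporates from skin in around a quarter of an hour. Even if the phage has injected by then, the cell still has to express Cas9 and the guide, and killing takes hours. Drying probably stalls that process for all four constructs, so C's lead could easily be noise.

Find a sterile aqueous gel without antimicrobial additives, and verify that your phage and strain tolerate it. Keeping your MOI, fold 10 µL of stock into roughly 40 µL of gel, coat the whole patch and leave it wet. Make sure it stays moist for as long as killing takes in broth, adding gel in all groups if needed. Include non-targeting phage in gel and gel alone.

Rank the guides by subtracting each one's mean log₁₀ CFU from that of the non-targeting gel group. Support for this fix is limited, and improved contact may contribute, so also run one guide and its control in PBS.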